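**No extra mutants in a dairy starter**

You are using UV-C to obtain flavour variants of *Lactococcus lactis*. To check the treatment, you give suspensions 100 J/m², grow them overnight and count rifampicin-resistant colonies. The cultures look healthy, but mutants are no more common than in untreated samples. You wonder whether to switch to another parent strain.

Overnight cultures descend only from survivors, so healthy growth can mask an exposure that destroyed most potential mutants. Even bacteria with several error-prone polymerase operons can be easily killed.

**Fix:** Reduce the dose before replacing the strain. Compare 0, 2, 5, 10, 20 and 100 J/m², taking viable counts directly after exposure. Following outgrowth in darkness, calculate resistant cells per viable cell and take the ratio of treated to untreated medians. Until then, treat the negative as inconclusive. Support comes from a few pseudomonads, so adjust the range to your starter's survival.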